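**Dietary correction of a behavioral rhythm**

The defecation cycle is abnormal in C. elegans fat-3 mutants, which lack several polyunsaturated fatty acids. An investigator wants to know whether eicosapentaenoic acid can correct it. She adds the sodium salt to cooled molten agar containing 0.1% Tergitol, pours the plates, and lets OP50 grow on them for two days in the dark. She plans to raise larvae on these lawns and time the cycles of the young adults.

This preparation can be used as planned. Chemical form becomes a concern when a fatty acid is mixed into the bacterial suspension just before seeding. In that procedure the free acid, and probably its salt, can fail to rescue, and the methyl ester is the better choice. Here the salt is cast into agar with detergent, and the bacteria take it up as they grow. This is a separate, established route, and it calls for no change of reagent.

Pour control plates with the same detergent and cholesterol but no fatty acid, and grow their lawns for the same period. Place synchronized mutant and wild-type larvae on both kinds of plate, keeping the strains separate. At young adulthood, time several consecutive cycles per animal at a constant temperature, and compare the supplemented mutants with both sets of controls.

A shift toward the wild-type rhythm implicates the fatty acid or one of its products. As in any feeding experiment, an unchanged phenotype should be interpreted alongside the lipid content of washed worms.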